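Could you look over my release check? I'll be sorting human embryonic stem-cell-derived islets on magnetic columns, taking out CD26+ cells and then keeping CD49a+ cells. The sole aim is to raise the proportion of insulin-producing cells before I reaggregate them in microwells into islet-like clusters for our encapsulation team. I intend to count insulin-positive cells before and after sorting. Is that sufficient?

Yes, it is. This sort can bring δ cells along, which matters when someone assigns bulk RNA or protein to β cells. Not every lab sees the same carryover, so that kind of work calls for checking the fraction with insulin and somatostatin staining. You are building islet-like clusters, however, and δ cells are normal residents of those. Your only claim concerns the proportion making insulin, which your count measures directly. Stain the input and retained cells for insulin and nuclei, compare the percentages, and move on to reaggregation once enrichment meets your target.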